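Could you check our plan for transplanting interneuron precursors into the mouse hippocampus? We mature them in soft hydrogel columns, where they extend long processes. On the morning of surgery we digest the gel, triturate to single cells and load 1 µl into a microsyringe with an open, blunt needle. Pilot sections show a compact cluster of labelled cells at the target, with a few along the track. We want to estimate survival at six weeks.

Clusters like these form when injected cells collect around the needle tip as the carrier fluid disperses, with some flowing back along the track. That is an ordinary appearance for this kind of transplant.

A compact deposit would be worrying if you were implanting the columns whole. Brain entering an open needle during descent can compress an organised graft, which is why such grafts benefit from a sealed sheath torn open at depth. Your cells are dissociated before loading, so they have no arrangement left to protect. A sheath would only widen the wound.

Carry on with the open needle. Count viable cells, mix gently before each loading, lower slowly and inject at your usual slow rate. Wait several minutes before withdrawing to limit backflow, and recheck viability in the leftover suspension.

At six weeks, take systematically spaced sections through the hippocampus, including areas to which cells may have migrated. Estimate labelled cell numbers by stereology, divide by the viable dose, and report one value per mouse. Check for proliferation, which would inflate apparent survival.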